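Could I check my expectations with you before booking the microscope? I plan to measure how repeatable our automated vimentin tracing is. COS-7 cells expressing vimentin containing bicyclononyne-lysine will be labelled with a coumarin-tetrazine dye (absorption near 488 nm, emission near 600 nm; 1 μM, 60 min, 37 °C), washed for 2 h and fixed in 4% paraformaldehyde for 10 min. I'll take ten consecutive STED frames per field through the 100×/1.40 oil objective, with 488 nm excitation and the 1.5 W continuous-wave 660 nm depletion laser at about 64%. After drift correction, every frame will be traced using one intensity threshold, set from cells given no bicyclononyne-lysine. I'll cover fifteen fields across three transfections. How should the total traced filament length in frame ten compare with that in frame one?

Ten frames of a fixed cell should contain the same filaments, but they test tracing repeatability only if the signal also stays the same. The main threat is photobleaching. The depletion setting corresponds nominally to almost 1 W, and even after substantial optical losses, the focal intensity is likely to be tens of megawatts per square centimetre or more. A continuous-wave beam exposes excited molecules throughout the scan, driving some into reactive higher states. Coumarins are generally not especially resistant to this, and a covalently attached dye in a fixed cell cannot be replaced.

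The loss needed to matter is modest. As a rough illustration, losing 5% per frame leaves 63% of the starting signal in frame ten, while losing 15% leaves 23%. The actual rate depends on dwell time, pixel size and mounting medium, but losses of this order are plausible. Tracing would survive only if nearly every filament began several times above threshold. That is unlikely for thin filaments with incomplete labelling and the limited photon counts of STED. The control-derived threshold stays put as they fade, so dim segments will drop out first while thick bundles persist.

Residual drift is a smaller concern. Lateral movement is corrected, and a stable stage is unlikely to lose enough focus over a short series to rival bleaching.

Frame ten should therefore give a shorter, more fragmented trace than frame one, probably substantially so, and that decline would mainly measure dye loss. Before the full booking, run one ten-frame series and plot background-subtracted filament intensity and traced length against frame number. Reduce depletion power and exposure, and try an antifade mountant. To assess repeatability, compare only early frames with stable intensity, or record alternating line repeats into two images that share nearly the same bleaching history. Rescaling late frames will not recover the lost signal-to-noise ratio.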